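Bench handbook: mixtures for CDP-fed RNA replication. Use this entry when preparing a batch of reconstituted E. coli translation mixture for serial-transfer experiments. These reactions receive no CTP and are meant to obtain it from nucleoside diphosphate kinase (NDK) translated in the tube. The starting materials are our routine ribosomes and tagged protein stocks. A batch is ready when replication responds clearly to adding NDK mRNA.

1. **Omit trigger factor along with NDK.** This nonessential chaperone can carry high host NDK activity that resists stringent repurification and masks gene dependence.
2. **Give the remaining tagged proteins two stringent affinity passes.** Even trace NDK matters. Start with high-salt, nonionic detergent washes.
3. **Wash the ribosomes twice, since they also carry NDK.** Base buffer is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute twentyfold in base containing 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Pellet at 150,000 g for two hours at 4°C, then rinse and dissolve in base with 30 mM KCl.
4. **Remove residual wash.** Dilute tenfold in that low-salt buffer and concentrate on a 30 kDa filter, three times.
5. **Test the batch, because evidence for this procedure is limited.** Compare replication with and without NDK mRNA. Measure background CTP formation with and without creatine kinase and myokinase individually, as the need to remove them is unsettled.
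6. **Retain some routine mixture.** Cleaning lowers yield, so expression checks may require it.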